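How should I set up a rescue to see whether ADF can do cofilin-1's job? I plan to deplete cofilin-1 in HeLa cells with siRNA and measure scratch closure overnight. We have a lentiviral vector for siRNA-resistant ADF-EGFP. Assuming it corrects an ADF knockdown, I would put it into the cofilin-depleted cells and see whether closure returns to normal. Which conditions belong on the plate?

The most important addition is untagged, siRNA-resistant ADF in the same vector. In cultured rat tumor cells, fluorescently tagged ADF can correct its own knockdown yet miss a cofilin-1 rescue that untagged ADF achieves. Nobody knows how common that is, so treat it as a risk in HeLa.

Plate control cells alongside four cofilin-depleted groups, receiving empty vector, resistant cofilin-1, ADF-EGFP or untagged ADF. Check both ADF constructs in ADF-depleted wells too. Compare their levels on one blot with an ADF antibody, since anti-GFP cannot see the untagged form.

If the fusion restores closure, it substitutes at that dose. If only untagged ADF does, ADF still substitutes at the dose you expressed, though perhaps not at native levels, and you should continue with that construct. Should it be the more abundant form, match doses before blaming EGFP.

Call the effect on closure specific to cofilin-1 only if cofilin-1 rescues while untagged ADF fails, despite being adequately expressed and correcting its own knockdown.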